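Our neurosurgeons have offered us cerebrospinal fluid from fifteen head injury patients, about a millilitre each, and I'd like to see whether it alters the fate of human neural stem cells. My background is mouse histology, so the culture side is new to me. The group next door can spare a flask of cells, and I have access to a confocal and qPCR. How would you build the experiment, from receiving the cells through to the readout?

I'd grow the cells as a monolayer and differentiate them in 10% CSF in imaging-grade 96-well plates, with immunostaining as the main readout. That suits your histology skills and conserves sample. Confirm ethics approval and consent, and handle the CSF as potentially infectious. Spin it promptly at about 2,000 g for ten minutes and freeze 50 µL aliquots at minus 80°C, recording blood contamination, medication and time since injury. Ask now for comparison CSF, such as spare normal diagnostic samples.

Ask for cells below passage 10 if possible, since extended passaging can weaken responses, particularly glial ones, even while stem cell markers look normal. Have your neighbours take you through two passages using their medium and coating, typically serum-free medium with EGF and FGF2 at 20 ng/mL each, on laminin. Test for mycoplasma and freeze about ten vials so every run starts at the same passage. Practise differentiation without CSF, then pilot 5%, 10% and 20% using a small pool.

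For differentiation, start with KnockOut DMEM/F-12 plus 2% B27. Neurobasal/B27 can mask differentiation responses to monocyte-secreted factors while proliferation still falls, so lower Ki67 with flat fate markers need not mean that only growth is affected. Whether this holds for CSF and your line is uncertain, so compare both bases in the pilot before committing the individual samples.

Seed about 10,000 to 15,000 cells per well in 100 µL, filling edge wells with buffer. Next day, withdraw growth factors and add CSF. Change half the medium on days 3, 5 and 7, and fix around day 10 if your pilot supports that. Duplicate wells at 10% consume 50 µL per patient per run for each staining panel, so three independent runs leave plenty. Keep patients separate, and put artificial CSF, comparison CSF and BMP4 at 20 ng/mL, an astrocyte control, on every plate.

Fix in 4% paraformaldehyde for 15 minutes, pipetting gently because neurons lift easily. Stain for beta-III tubulin, GFAP and DAPI, with parallel wells for SOX2 and Ki67, since stem cells can also express GFAP. Image preset positions and count blind, reporting both numbers and percentages so selective death isn't mistaken for altered fate. The patient is your unit of analysis.

Use the remaining CSF to confirm effects by qPCR in larger wells, measuring DCX, GFAP and AQP4 against two stable reference genes. Without comparison CSF you can still relate effects to injury severity, but cannot show that they are specific to injury.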